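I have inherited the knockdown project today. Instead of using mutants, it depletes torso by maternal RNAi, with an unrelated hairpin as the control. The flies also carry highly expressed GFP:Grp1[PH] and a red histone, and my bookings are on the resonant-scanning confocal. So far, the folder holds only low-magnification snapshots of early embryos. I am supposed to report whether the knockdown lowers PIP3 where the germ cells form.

My first thought is to measure the bright caps in those snapshots. But what would a perfect knockdown look like? With this much sensor, embryos lacking Torso can keep both caps, and the signal may widen. Perhaps the probe settles on other lipids once PIP3 is depleted. That is unproven, and folds or Torso-independent PIP3 could also contribute. Either way, I could discard a working hairpin by judging caps.

I need each bud's membrane relative to its own interior, and I need a clock. GCL is already destroying Torso in control buds, so the gap will be modest. I should look at cycle 10 metaphase, since just 150 seconds earlier the groups may look alike.

I will glue embryos on their posterior ends and use the 60× oil lens, scanning 20 µm from the coverslip in 1 µm steps twice a minute. The chromosomes will identify metaphase, and I will align every movie there, keeping the previous 300 seconds.

Next I will make three-dimensional masks of buds and nuclei. Shrinking a bud and removing its nucleus gives cytoplasm. Expanding the bud and removing the shrunken version gives a shell, which must cover the visible rim. I will retain shell pixels brighter than 105% of average perinuclear cytoplasm, then divide mean shell by mean cytoplasm using raw values.

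Buds share an embryo, so I will average them into one value per embryo per frame. I will plot entire trajectories, and I am committing now to a Mann–Whitney test at metaphase.

What else could fool me? Geometry could, so a general membrane marker gets identical treatment. The cutoff could lift weak ratios, so I will vary it. I also want gcl mutants as a high reference and true wild type beside my hairpin control, avoiding gcl heterozygotes because their ratios are raised.

The expected timing has slender support, and RNAi may be incomplete. I will verify depletion independently, recheck with less sensor, and report only relative changes.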